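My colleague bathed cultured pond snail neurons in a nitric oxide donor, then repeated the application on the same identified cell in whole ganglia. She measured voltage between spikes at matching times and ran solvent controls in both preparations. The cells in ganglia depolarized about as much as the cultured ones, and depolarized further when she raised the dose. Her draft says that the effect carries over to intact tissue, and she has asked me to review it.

Compare the voltage changes at the shared dose directly, as she has set herself up to do. For each cell, subtract the baseline from the potential during application, then report the difference between preparations with its confidence interval and show the solvent controls alongside.

A reviewer has reason to pause when a donor works in culture but does little in a ganglion. Nearby cells may be making enough nitric oxide to saturate the response, and isolation removes that supply along with the synapses. In that case I would request a repeat after nitric oxide synthase inhibition before accepting any argument about opposing circuit input.

Her ganglia, however, give a response of the usual size, and a higher dose gives more. Whatever nitric oxide they produce clearly leaves room for the donor to act. An inhibitor series is therefore unnecessary for her claim.

I recommend keeping the conclusion as written. She should state the bath composition and flow rate, since background levels could differ under other recording conditions.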